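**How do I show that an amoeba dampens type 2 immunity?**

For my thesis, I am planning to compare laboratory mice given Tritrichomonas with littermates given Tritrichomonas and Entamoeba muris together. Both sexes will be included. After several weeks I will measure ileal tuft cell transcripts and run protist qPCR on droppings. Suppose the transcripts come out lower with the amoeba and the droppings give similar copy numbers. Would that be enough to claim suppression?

**Best answer:** Most people would take similar droppings as proof of similar colonization, but feces can hide a real difference. In C57BL/6J mice at four weeks, this co-infection reduces cecal Tritrichomonas and leaves fecal copies undiminished. Tuft transcripts track the cecal figure, which makes a smaller protist population the stronger bet for explaining most of your supposed result.

Save cecal contents when you take the ileum, and quantify Tritrichomonas 18S copies against a standard curve. Neither cecal succinate, which barely follows burden, nor ileal qPCR, which often fails in naturally colonized mice, will do instead. Plot every animal's transcripts against cecal and fecal copies separately, so you can see how your own mice behave. Then fit expression against cecal burden, group and sex.

If co-infected mice simply sit lower on a common line, report the result as consistent with reduced burden. If the groups scarcely overlap in burden, say that the fit cannot separate burden from treatment. If co-infected mice express less at comparable cecal burdens, follow up with a direct test of suppression before claiming it.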